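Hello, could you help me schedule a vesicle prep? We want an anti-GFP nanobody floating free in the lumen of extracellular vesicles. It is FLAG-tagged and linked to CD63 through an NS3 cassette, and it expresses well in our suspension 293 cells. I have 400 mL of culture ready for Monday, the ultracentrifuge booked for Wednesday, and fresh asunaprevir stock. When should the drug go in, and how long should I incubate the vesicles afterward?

Most people would inhibit from Monday, then wash and warm the vesicles. That leaves cargo tethered, and even 72 hours of warming frees essentially nothing. Skip both the drug and the incubation. Cleavage appears slow enough to permit sorting and release during ordinary production. Harvest Wednesday at 48 hours, purify at 4°C, and analyze or freeze at −80°C. Give only a small control 3 µM asunaprevir to mark the fusion. Because the evidence covers only Cre, blot for FLAG and check both free/(free + fusion) and free nanobody per particle.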